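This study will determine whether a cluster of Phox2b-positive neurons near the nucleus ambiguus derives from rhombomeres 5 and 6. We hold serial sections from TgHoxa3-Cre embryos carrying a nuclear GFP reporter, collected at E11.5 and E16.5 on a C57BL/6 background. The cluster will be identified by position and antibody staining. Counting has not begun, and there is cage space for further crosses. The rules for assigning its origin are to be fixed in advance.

The primary test will use MafB-Cre, because it covers r5 and the entire length of r6. TgHoxa3-Cre leaves caudal r6 unrecombined and could miss the whole cluster. We will therefore add separate MafB-Cre and Egr2-Cre crosses to our GFP reporter.

Since evidence on these domains is sparse, we will first map them at E11.5, measuring caudal extent from the r5/r6 border defined by Egr2-Cre.

The outcome will be double-positive cells divided by all Phox2b-positive cells in the cluster, calculated per embryo and driver at E16.5. We will assign r5 if every driver labels the cluster, rostral r6 if only Egr2-Cre fails, and provisionally caudal r6 if only MafB-Cre succeeds. Excluding r5/r6 will require a negative MafB-Cre result with confirmed coverage. Intermediate fractions will be reported as compatible with mixed origin or mosaicism.

We will assay late Cre expression, as MafB is also active in microglia and some mature neurons. If breeding permits, deleting Phox2b with each driver will provide corroboration.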